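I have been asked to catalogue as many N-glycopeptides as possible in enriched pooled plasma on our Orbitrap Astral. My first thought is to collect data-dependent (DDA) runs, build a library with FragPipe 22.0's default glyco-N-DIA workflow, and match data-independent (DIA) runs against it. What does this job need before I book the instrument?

I need a search that the library cannot limit. That workflow drops nearly half the glycopeptide identifications while building its library, possibly because it exports only UniMod-listed glycans, though that is untested. Searching narrow-window DIA directly in Byonic gives about twice the library's matches, and four times those from DIA-Umpire plus MSFragger. In practical experience, giving MSFragger the DIA files as DDA yields almost nothing. I will acquire 3 Th windows and search in Byonic, computing up to two precursors per scan from MS1.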